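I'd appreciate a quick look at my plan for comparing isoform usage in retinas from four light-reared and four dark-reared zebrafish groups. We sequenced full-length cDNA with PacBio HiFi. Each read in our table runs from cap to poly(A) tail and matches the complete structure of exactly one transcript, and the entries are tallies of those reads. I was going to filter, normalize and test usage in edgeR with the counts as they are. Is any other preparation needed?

Go ahead with those counts. Dividing by quantification overdispersion helps edgeR when reads fit several isoforms and must be apportioned among them, which adds variance. Each of your reads identifies one transcript, so there is no such variance to remove.

Using edgeR 4.6 or later, run filterByExpr, normLibSizes and glmQLFit, then diffSplice with gene identifiers and the rearing coefficient, and rank with topSplice.

Comparisons of usage tests differ between labs, so check that your t-test P-value histogram is flat except near zero.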